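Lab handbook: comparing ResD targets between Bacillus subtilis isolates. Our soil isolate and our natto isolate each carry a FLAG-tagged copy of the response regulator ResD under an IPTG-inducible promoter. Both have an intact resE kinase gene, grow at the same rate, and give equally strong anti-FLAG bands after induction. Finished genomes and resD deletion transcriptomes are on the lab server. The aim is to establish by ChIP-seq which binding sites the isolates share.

Most people would first sequence one protein-matched dose. However, the phosphorylated fraction can differ about fivefold between strains, hiding sites in either one.

1. Choose a low dose that restores regulation and another fourfold higher. Confirm by Western blot that ResD rises.
2. Run cold, unboiled extracts from every condition on Phos-tag gels beside a heated control, because phospho-aspartate is labile. Calculate shifted/(shifted + unshifted) signal.
3. **Sequence both isolates at both doses**, with replicates and untagged and uninduced controls. Induction that recovers sites in one isolate may raise background in the other.
4. Apply identical thresholds. Count sites passing in each isolate at either dose as shared, but report doses separately too, since low-dose differences may be physiological.
5. Compare enrichment site by site, separating promoters from other locations. Counts mislead because lower phosphorylation can weaken promoter peaks while adding peaks elsewhere.
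6. Before calling a site isolate-specific, relax the enrichment cutoff and consult the phosphorylation measurements, because induction may not close the gap.

Results vary between labs, so check ResD's response by repeating ChIP-seq in a resE mutant of the more phosphorylated isolate.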